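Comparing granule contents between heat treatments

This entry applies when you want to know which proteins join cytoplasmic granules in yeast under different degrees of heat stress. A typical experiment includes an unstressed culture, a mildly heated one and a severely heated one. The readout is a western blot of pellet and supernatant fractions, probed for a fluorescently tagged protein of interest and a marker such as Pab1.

Always run crosslinked samples beside native ones. A protein recruited under mild heat can be released during lysis while Pab1 still pellets, making its recruitment look specific to severe heat.

1. Divide every culture, including the unstressed one, the moment stress ends. Fix an aliquot for microscopy to record what intact cells contained.
2. Harvest one half immediately. Bring the other to 1% formaldehyde (about 0.7 ml of 37% stock per 25 ml), leave it in ice water for 1 hour, quench with 0.1 M glycine, harvest and wash. This is the critical step, because it secures weak associations before cells break.
3. Bead-lyse at 4°C in 50 mM Tris-HCl pH 7.6, 50 mM NaCl, 5 mM MgCl2, 0.1% NP-40, 1 mM β-mercaptoethanol and EDTA-free protease inhibitors. The cold limits degradation.
4. Remove debris at 2,000 × g and save a total sample. Pellet granules at 10,000 × g, keeping both fractions. Run each spin for 10 minutes at 4°C.
5. Heat in sample buffer for 20 minutes at 95°C to reverse crosslinks, then blot.
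6. Compare each pellet-to-supernatant ratio with that of identically processed unstressed cells, since fixation alone can trap proteins.
7. Confirm that cytosolic Pyk1 stays soluble. If it pellets, reduce fixation and look for unbroken cells.
8. Give a separate culture 100 µg/ml cycloheximide 10 minutes before stress. This should block granules that require polysome disassembly.
9. Read the blots alongside foci counts. Native enrichment indicates a stable association, whereas foci with enrichment only after fixation suggest a labile one. Test marker colocalization at each temperature, because pelleting cannot identify the granule.

Support for this rescue is thin and lability is only its likely explanation, so replicate it and adjust fixation for your protein. Use native material for activity assays.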